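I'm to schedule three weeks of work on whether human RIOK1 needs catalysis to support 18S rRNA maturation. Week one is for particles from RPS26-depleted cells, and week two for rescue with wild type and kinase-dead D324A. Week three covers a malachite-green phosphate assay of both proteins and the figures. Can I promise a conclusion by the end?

Everything hangs on one substitution meaning no activity at all. Damaged enzymes often keep a little, and some outcomes ask for very little. I remember that the "dead" K78I version of the kinase LKB1 restores gene expression in knockout cells, probably through leftover activity, making that function look kinase-independent.

My particles may each need only one ATP split. If the mutant manages that, it could match wild type, and I'd spend week three writing an unsupported claim that catalysis is dispensable.

In fact, D324A on matured 40S appears to contain ADP and a phospho-aspartate. Its failure probably lies in letting go of the products, and malachite green could miss phosphate that stays on the protein.

I'll expand week two to compare buffer, ATP and non-hydrolysable AMP-PNP for both proteins, at 1 mM for an hour. Week three goes to a single-turnover assay with alpha-labelled ATP, denaturing the complexes to recover bound ADP. I'll promise data by then, but no verdict on hydrolysis if AMP-PNP fails to stimulate cleavage.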